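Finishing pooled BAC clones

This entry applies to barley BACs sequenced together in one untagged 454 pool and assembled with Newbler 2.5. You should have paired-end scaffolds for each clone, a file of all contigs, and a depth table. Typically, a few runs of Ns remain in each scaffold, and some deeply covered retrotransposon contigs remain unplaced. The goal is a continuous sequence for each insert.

1. Align gap flanks locally against all contigs. Newbler contigs can overlap by hundreds of bases, which concatenation would duplicate.
2. Accept correctly oriented matches entering the gap above roughly 95% identity, even when the repeat's tip disagrees. An element shared between clones can collapse into a contig ending in one clone's flank, so end-to-end matching rejects its other placements.
3. Inspect each tip, since no length limit is established. Matching another gap's flank supports this explanation.
4. Trim that tip, keep the unique flank, and merge each overlap once. Otherwise, you import another locus's sequence.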